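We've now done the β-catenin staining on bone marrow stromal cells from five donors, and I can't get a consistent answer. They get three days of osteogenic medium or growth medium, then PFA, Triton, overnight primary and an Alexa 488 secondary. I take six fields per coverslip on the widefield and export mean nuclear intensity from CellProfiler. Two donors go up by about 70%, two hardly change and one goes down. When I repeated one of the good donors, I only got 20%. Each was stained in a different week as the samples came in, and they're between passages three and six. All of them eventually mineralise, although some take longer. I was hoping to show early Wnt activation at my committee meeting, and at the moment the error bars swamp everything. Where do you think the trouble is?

Most likely the trouble is comparing raw intensities from separate staining runs. One donor giving 70% and then 20% shows that you can't yet attribute the spread to donors.

- Staining and imaging vary between coverslips and weeks, and widefield nuclear intensity includes background and overlying cytoplasm. Subtract background, then divide each nucleus by a perinuclear ring a few pixels wide.
- Density and passage alter both β-catenin and cell thickness. Seed equally, use one serum lot and stay at passage three or four.
- Donors may peak at different times, as their mineralisation hints, so day three could miss some responses.

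Reanalyse your existing images first, using IdentifySecondaryObjects and IdentifyTertiaryObjects to make the ring. If the two runs of your repeated donor converge, measurement was the main problem.

Then thaw all five together and fix duplicate coverslips at days one, three and seven. Hold them in PBS at 4°C, stain with one master mix and image at fixed exposure. Include a secondary-only control and 24 hours of 3 µM CHIR99021, and collect parallel wells for AXIN2 qPCR. If CHIR works but both readouts stay flat in osteogenic medium, there may be little early Wnt activation.

For the committee, plot each donor's paired values, with donors as your n, and call the result preliminary.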